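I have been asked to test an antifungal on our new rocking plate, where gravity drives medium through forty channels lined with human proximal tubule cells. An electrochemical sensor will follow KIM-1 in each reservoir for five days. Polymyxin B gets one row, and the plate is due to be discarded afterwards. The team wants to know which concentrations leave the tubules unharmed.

Every sensor reports the same marker, and nobody looks at the cells. In Nortis chips, some compounds kill without clearly raising KIM-1, so I should check here too. The polymyxin B row cannot speak for the antifungal.

Before discarding the plate, I will stain every channel with ethidium homodimer-1 and Hoechst 33342, then compare the dead fraction and total nuclei with vehicle, since detached cells escape staining. I will confirm exposure by LC–MS/MS. Only concentrations with confirmed exposure, a flat trace and normal counts will go down as showing no detectable injury.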